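A modification that is said to abolish an activity often merely lowers it, and abundance or a sensitive readout can make the remainder important.

An "uncoupled" mutant of the β2 adrenergic receptor illustrates this. Produced in excess, it still drives a sizeable calcium signal, although little reaches the cell surface. The cell's amplification probably makes up much of the shortfall.

In speech research, a program can be instructed to make every repetition of a vowel sound alike through headphones. Recordings of its output nevertheless retain considerable variation, probably from imperfect tracking and filtering. In each case, only measuring the output reveals how far from zero it is.

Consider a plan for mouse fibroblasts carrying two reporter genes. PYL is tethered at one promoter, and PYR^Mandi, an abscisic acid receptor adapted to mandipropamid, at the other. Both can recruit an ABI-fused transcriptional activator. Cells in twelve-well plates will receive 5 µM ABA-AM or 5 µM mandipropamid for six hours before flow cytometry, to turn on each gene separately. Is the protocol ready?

Separate control assumes that an adapted component has wholly lost its ancestral response, and an accumulating readout could enlarge whatever is left. PYR^Mandi is the nominally silenced element, while transcription provides amplification like that of the calcium pathway. Its reporter may therefore rise under ABA-AM, and be mistaken for a downstream consequence of the first gene.

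The protocol needs a pilot. In COS-7 cells, PYR^Mandi binds ABI weakly at 5 µM ABA-AM, even against competing PYL, probably because its pocket retains some affinity. Mandipropamid produces no detectable crossover. Lowering ABA-AM to about 200 nM brings off-target binding under 10%, but that does not guarantee equally little transcription in fibroblasts. Read both reporters with solvent, with mandipropamid, and across ABA-AM doses from 5 µM to below 200 nM. Adopt a dose that induces the PYL reporter while leaving the other near its solvent level.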